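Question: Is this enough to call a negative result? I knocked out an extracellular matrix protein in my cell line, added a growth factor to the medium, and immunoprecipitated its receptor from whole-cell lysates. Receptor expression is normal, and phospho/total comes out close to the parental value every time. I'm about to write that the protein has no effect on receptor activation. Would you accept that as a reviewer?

Best answer: Not yet. Your knockout could have fewer receptors on its surface, each responding more strongly, despite normal expression. Label intact, unstimulated sister dishes with impermeant biotin, quench, lyse and pull down with streptavidin. Quantify surface receptor against a stable surface control (S), total receptor in the input (T), and vehicle-subtracted phospho/total from your stimulation (R). Scale each to parental cells, then calculate R × T/S per replicate. Show that index of activation per surface receptor alongside R and S. Evidence for such shifts is narrow, so let your own measurement decide.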